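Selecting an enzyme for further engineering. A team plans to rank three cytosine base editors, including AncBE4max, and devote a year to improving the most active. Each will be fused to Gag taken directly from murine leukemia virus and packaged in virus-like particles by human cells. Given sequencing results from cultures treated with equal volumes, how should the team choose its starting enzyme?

Editing percentages arise from both the amount of enzyme delivered and its activity, so a scarce editor can rank falsely low. Native Gag coding sequence can cause such scarcity. Blot each preparation for editor and p30 capsid beside working Cas9 particles made in parallel. Where p30 is low, fix production. Where editor per p30 is low, try human-codon-optimizing the fusion's Gag, retaining a native control. This helps AncBE4max made in Gesicle 293T cells, but needs testing for other cargoes or producers. Choose only after comparing matched, nonsaturating editor doses.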